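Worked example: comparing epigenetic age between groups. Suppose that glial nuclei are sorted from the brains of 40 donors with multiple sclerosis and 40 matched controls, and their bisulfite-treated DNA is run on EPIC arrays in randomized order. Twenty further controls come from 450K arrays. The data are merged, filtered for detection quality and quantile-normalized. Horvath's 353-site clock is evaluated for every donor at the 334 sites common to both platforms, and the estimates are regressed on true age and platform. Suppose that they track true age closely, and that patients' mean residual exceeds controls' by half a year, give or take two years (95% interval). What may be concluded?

The clock is being run without 19 of its 353 sites, about 5%, and omitting terms from a weighted sum can shift estimated ages by a few years. That would matter if we wanted each donor's absolute epigenetic age. Here, however, the same sites are omitted for everyone, so the common offset is absorbed by the regression. To hide a disease effect, the missing sites would have to carry a disproportionate share of it, which there is no reason to expect. The close tracking of true age shows that the shortened clock still works. Platform is also accounted for, and its effect can be separated from diagnosis because 40 controls were run on EPIC with the patients.

We may conclude that this clock shows no detectable age acceleration in glial nuclei from donors with multiple sclerosis. The interval runs from about 1.5 years younger to 2.5 years older than controls, so a small difference remains possible, but an average acceleration of more than about 2.5 years is unlikely.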